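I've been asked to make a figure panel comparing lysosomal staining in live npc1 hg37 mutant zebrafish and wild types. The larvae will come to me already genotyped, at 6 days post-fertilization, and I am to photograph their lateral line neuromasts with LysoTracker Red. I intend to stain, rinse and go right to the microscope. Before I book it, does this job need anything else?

When does fresh staining give trouble with these fish? It does in sorting at 3 days, when mutants barely outshine siblings and it takes a 2-hour washout for their olfactory placodes to stand out. My panel is of neuromasts at 6 days, and there ordinary staining already makes mutants brighter than wild types. The contrast I want will be present as soon as I have rinsed them.

I'll book the microscope for directly after the stain, then anesthetize, mount and photograph both groups at the same exposure, as usual.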